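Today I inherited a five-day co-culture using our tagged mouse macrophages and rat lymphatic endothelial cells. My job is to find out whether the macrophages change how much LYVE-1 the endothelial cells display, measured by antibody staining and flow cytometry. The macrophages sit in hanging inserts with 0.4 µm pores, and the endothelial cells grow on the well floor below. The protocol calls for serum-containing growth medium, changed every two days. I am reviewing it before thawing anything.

Most people would simply keep both populations fed, and here I agree. That habit causes trouble when the aim is to count macrophage–endothelial hybrids, since serum suppresses fusion and must give way to DMEM with 1% albumin after attachment. My inserts keep the cells apart, and I am measuring a response to soluble signals. Withdrawing serum would add stress and cell death. I will feed on schedule, include wells with cell-free inserts in identical medium, and compare median LYVE-1 fluorescence on live, single endothelial cells.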